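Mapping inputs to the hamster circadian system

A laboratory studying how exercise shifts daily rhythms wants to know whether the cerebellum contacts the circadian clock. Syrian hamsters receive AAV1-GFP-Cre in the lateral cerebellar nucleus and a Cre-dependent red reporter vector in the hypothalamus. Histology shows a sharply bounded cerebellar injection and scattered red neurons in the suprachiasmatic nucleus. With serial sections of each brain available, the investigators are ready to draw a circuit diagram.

A red neuron records the arrival of Cre without identifying its source. Virus placed in the cerebellar nuclei can infect the parabrachial nucleus despite sharp injection borders, probably by following the superior cerebellar peduncle. Suprachiasmatic labeling is one possible consequence. The evidence is slight and comes from mice, so the hamster tissue must be examined directly.

Trace the peduncle rostrally and inspect every ipsilateral parabrachial subdivision, including the external lateral one. Using one set of acquisition settings, compare nuclear GFP there with the injection center and ventrolateral thalamus. Intensity near that of the center points to direct infection, whereas the weak thalamic level is expected from normal cerebellar input. An absence of red amygdala fibers offers no reassurance here, because the reporter was supplied only to the hypothalamus.

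Reject animals with substantial infection, and check whether suprachiasmatic counts follow trace infection in the remainder. Smaller, more dorsal injections should reduce the risk, although they may miss real outputs. The connection belongs in the diagram only after independent confirmation, for example by retrograde tracing from the suprachiasmatic nucleus.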